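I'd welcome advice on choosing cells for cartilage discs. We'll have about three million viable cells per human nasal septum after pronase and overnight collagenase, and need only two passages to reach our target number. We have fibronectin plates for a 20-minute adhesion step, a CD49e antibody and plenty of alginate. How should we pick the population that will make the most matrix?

People usually fear exhausting the cells through prolonged expansion, but two passages keep you well short of that.

Both of your selection tools are indirect measures of the ability you want. A proxy helps only if good performers have it and poor ones lack it; otherwise you discard useful material and gain nothing. Adhesion could cost you nearly half your cells without improving the discs, and receptor staining wouldn't warn you. Well under 1% of fresh septal cells may stain for CD49e while about 55% attach. Other integrins may be responsible, or digestion may impair detection.

Start with the unsorted digest as your default. The attached bulk has shown no matrix advantage over it, and once cultured, attached, unattached and unsorted cells can have similar growth and stem cell marker positivity.

Since results are mixed between laboratories, check that choice across several donors. Reserve an unsorted aliquot, put the rest on fibronectin, and keep both fractions. At matched passage, give all three 21 days in alginate, then measure glycosaminoglycan and stain the matrix. Include collagens I and II and three-lineage differentiation, on which the evidence is contradictory. Adopt selection only if it consistently gives better discs.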